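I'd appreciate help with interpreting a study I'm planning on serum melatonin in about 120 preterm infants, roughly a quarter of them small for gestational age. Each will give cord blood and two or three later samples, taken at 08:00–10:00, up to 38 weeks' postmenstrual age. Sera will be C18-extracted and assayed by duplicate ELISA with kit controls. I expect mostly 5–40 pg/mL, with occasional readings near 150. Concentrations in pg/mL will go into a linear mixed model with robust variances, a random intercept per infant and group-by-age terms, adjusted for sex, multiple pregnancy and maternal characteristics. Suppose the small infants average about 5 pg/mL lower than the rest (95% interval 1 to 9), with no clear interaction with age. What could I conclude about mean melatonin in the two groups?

I'll start with the high readings, since 150 pg/mL dwarfs a difference of 5. About 30 small infants and 90 others would give roughly 105 and 315 samples. One reading 130 above a typical value moves the first mean by about 1.2 pg/mL and the second by about 0.4. Creating the whole gap would take around a dozen excess spikes in the larger group, although two or three could shift the lower confidence limit to zero. But genuine high values belong in an arithmetic mean, and robust variances across 120 infants should reflect their influence reasonably well. Skew therefore doesn't invalidate the comparison.

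Next I wonder whether the assay runs out of range. Extraction ELISAs typically cover roughly a few to a few hundred pg/mL, so 150 should fit, and only the lowest samples approach the floor. Even 20% imprecision at 20 pg/mL is just 4 pg/mL per sample, which averages down to about 0.5 on the group difference, against your standard error of about 2. A shared recovery loss would shrink the gap proportionally without creating one.

Finally, cord melatonin is largely maternal and depends on the hour of delivery. It clears over hours to a few days, even in preterm infants, so later samples mostly reflect different sources. If the whole gap came from cord blood, which supplies under a third of the samples, the cord difference would need to be roughly 17 pg/mL. That would tend to show in your age terms, particularly with birth as its own time point.

I would conclude that adjusted mean serum melatonin is about 5 pg/mL lower in the small infants over the sampled period, with differences of 1 to 9 compatible with the data. There is no clear evidence that the gap changes with age, though modest changes remain possible. This is an association in cord and morning concentrations, and it doesn't establish causation or lower night-time secretion.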